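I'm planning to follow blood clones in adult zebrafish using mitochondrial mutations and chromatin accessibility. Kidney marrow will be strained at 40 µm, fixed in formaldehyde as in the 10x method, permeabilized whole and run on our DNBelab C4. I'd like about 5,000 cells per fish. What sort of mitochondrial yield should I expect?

The part I'd question is the pairing of one manufacturer's droplets with a fixation worked out for another's. Chemically fastening proteins onto DNA can make it difficult to amplify, and success under one set of reaction conditions says little about a second.

With mammalian cell lines on C4, formaldehyde leaves only about one fragment in seven mitochondrial, perhaps because its crosslinks stall the polymerase after encapsulation. It crosslinks fish cells too, so I suspect your yield will be low, although I can't give a figure for zebrafish. Sparse coverage would hide informative mutations, and you might count fewer clones than the fish has.

The better starting point on C4 is cold methanol. In those mammalian lines it brings the share to nearly two thirds and sharpens enrichment at transcription start sites. Before committing your fish, split one marrow suspension. Treat half as planned, and put the other half in 1 mL of precooled absolute methanol for 10 minutes on ice, followed by a cold PBS wash. Permeabilize both alike and sequence to similar depth. If the methanol half gives more mtDNA while keeping several thousand unique nuclear fragments per cell, use it throughout.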